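Dialysis is meant to clear small molecules out of a protein preparation. Yet after a night of it, a shortened DNA-unwinding enzyme can still work without added ATP, probably because it has held on to nucleotide throughout. You might decide that it needs no fuel, when you should first dialyse further and retest with and without ATP.

Now think of legumes, often raised on a little nitrate because their root nodules still form. That small dose already lowers transcripts for leghemoglobin, the nodule's oxygen carrier, so adding more reveals only part of nitrate's effect. In both cases, the group we call untreated seems to have had a head start on the treatment.

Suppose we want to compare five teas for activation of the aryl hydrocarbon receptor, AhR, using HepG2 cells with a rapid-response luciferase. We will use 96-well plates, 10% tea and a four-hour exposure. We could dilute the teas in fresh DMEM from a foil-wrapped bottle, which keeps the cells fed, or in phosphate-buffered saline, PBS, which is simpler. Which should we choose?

Ask what the water control receives. DMEM is our nitrate-containing feed, or our incompletely dialysed enzyme: it brings the input with it, possibly as tryptophan products. Fold inductions will shrink, and we may call the milder teas inactive.

No analogy gives you the size, so I will. Foil notwithstanding, DMEM can produce two to three hundred times the signal of PBS. Ten percent fetal bovine serum may cut that by a third one day and almost abolish it another.

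Choose PBS, warm and free of calcium and magnesium. Rinse gently, add 100 µL of treatment per well, and confirm at four hours that the cells remain attached. Then retest the leading teas in pure adult human serum, which also has a quiet baseline. The order can flip, so name the fluid with every ranking.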